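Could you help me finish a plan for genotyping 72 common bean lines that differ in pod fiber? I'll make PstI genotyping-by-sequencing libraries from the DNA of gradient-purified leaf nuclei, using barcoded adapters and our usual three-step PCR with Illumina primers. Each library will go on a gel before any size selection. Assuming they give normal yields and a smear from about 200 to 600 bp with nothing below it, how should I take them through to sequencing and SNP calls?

Go ahead with your existing protocol.

Bean PstI libraries need extra attention when they start from total leaf DNA, because its mitochondrial DNA can give a dominant product near 90 bp that passes for dimer. Your starting material is purified nuclei, and the gel you describe has no short band at a stage when size selection could not have hidden one. An added organelle depletion or a new PCR program would have nothing to correct.

1. Measure each DNA with a fluorescent double-stranded DNA assay, confirm that it is intact and bring all 72 samples to the same concentration. Even input helps give even coverage.
2. Digest with PstI and ligate at your established adapter concentration. Record which barcode belongs to each line, and duplicate a few lines under separate barcodes so that you can estimate genotyping error.
3. Clean up the ligations and amplify with your usual primers, temperatures and cycle number. Include the routine no-template reaction.
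4. Run the planned gel, and pass each library that shows the normal smear you describe.
5. Quantify the libraries and pool equal molar amounts. Take particular care here, since underrepresented lines will have the most missing genotypes.
6. Apply your normal cleanup and size window, then measure the final pool and submit it at the concentration the facility requests. Tell the staff that the reads share a restriction-site remnant, so they can allow for low base diversity.
7. Demultiplex, trim adapters, align to the common bean reference and call SNPs. Filter on depth and missingness, and compare the duplicates before relating genotypes to pod fiber.

With nuclear DNA going in and clean libraries coming out, keep the extraction and cycling as they are and send the pool for sequencing.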